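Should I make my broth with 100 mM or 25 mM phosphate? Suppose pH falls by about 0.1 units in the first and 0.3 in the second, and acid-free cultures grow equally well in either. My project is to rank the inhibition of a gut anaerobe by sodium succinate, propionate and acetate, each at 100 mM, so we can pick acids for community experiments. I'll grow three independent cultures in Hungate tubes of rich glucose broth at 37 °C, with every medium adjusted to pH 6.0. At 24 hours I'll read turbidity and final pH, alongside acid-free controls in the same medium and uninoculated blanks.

A fall of 0.3 units nearly doubles the undissociated fraction of acetate and propionate, whereas 0.1 raises it by about a quarter, so the stronger buffer has a real attraction. But those two acids have very similar pKa values and will shift almost together. The added salts also buffer, especially succinate, whose second pKa is near 5.6, and inhibited cultures generally make less acid. The drift in your treatment tubes may therefore be smaller than you suppose. It could still affect a close comparison with succinate, but your final pH readings will show when that is a concern.

Phosphate brings more than buffering, though. Going from 25 to 100 mM adds roughly 85 mM of sodium or potassium and around 150 milliosmoles per litre to an already rich broth. Your test salts come on top of that, and unequally. At pH 6.0, acetate and propionate each bring about 95 mM sodium, while succinate brings about 170 mM. Succinate also has very little fully undissociated acid at that pH, so salt stress could account for a good share of whatever inhibition it shows.

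Equal growth in the acid-free cultures argues against phosphate being toxic by itself or starving the cells of metals. It doesn't tell you how much salt tolerance is left once another 200 to 270 milliosmoles go in. The stronger buffer could push the succinate tubes past that limit first, changing the ranking for a reason that might not carry over to your communities. That is a risk rather than a certainty, but nothing you're measuring would expose it. Any haze from phosphate precipitating with the broth's minerals is less worrying, since the blanks should pick it up.

I would use 25 mM phosphate and add one acid-free condition with NaCl matched to the sodium in the succinate medium. If it grows like the ordinary control, rank the acids as measured. If it is inhibited, treat succinate's position as partly a salt effect and don't select it on that ranking alone.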